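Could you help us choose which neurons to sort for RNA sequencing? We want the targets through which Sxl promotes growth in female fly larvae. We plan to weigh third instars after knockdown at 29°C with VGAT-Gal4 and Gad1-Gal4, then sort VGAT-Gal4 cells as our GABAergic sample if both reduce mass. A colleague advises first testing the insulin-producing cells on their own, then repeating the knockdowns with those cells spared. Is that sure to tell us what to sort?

Yes, for deciding whether the insulin-producing cells (IPCs) deserve their own sample. Direct knockdown with verified protection works for Sxl and larval mass at 29°C, and Sxl is required there. Sparing IPCs within VGAT-Gal4 is an untried extension. That driver probably acts partly through them, though brain neurons shared with Gad1-Gal4 could be responsible instead.

Without these tests, you would sequence a mixture under the wrong name. In third instars, the characterised VGAT-Gal4 line includes IPCs, Gad1-Gal4 (Bloomington #51630) does not, and each is only partly GABA-positive. Both make females lighter, but that need not reflect the same cells.

Work in this order:

1. Cross both drivers to UAS-CD8::GFP and stain for Ilp2 when growth first diverges and in late third instar. Include Ilp2-Gal4 and reporter-only controls. This tells you whether IPCs would enter each sort, without showing what causes the phenotype.

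2. Knock Sxl down with Ilp2-Gal4, even if insulin signalling appears normal. Ilp2 retention, phospho-Akt and FoxO localisation can all miss an IPC contribution in young larvae.

3. Repeat with Ilp2-lexA::VP16 and lexAOP-Gal80, because Ilp2-Gal4 also weakly labels nerve cord neurons. Weigh each sex against matched no-RNAi and no-LexA controls. Rescue places this driver's effect in IPCs.

4. Verify protection by staining for Sxl. It can be incomplete in roughly a fifth of larvae.

5. Try the same protection with VGAT-Gal4, allowing time to make a recombinant. Rescue implicates IPCs in its effect too. If a deficit survives verified protection, map its remaining cells.

6. Confirm that Gad1-Gal4 knockdown leaves Sxl unchanged in IPCs, since the reporter could miss earlier expression. If Sxl falls, protect them in that cross as well.

If your stocks behave as expected, sort IPCs and Gad1-Gal4-expressing cells as separate samples, and put those names on the libraries.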